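Bacteria in dilute manuka honey may start growing sooner when catalase is added to destroy peroxide. But the enzyme can also ease inhibition by methylglyoxal, another constituent, so crediting the whole change to peroxide exaggerates its role.

Likewise, the bicarbonate transport blocker S0859 briefly raises the current across airway cultures, probably by opening chloride channels, and so masks part of its own early inhibition. Both reagents move the readout by a second route, which requires a separate control.

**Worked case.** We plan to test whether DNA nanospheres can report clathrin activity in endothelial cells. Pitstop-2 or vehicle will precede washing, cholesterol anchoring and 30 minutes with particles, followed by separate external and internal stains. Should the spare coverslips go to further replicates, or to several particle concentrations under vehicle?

This validation relies on one subtraction, which pools everything the blocker does. Attachment, like methylglyoxal, contributes alongside the intended target, so losing it would flatter the reporter. More replicates would only make that bias precise.

Choose the concentration series. Endocytosis inhibitor pretreatment reduces nanosphere binding as well as uptake, even with artificial anchors, by an unknown mechanism. Expect both stains to dim, and dilute the particles far enough to match the treated cells' surface signal. Attribute reduced uptake to impaired entry only if treated cells contain less than vehicle cells with equal binding.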